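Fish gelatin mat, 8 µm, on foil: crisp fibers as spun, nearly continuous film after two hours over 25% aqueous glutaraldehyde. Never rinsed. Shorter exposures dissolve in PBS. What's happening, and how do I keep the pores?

Water vapor is most likely fusing your fibers before the glutaraldehyde can fix them. A 25% solution is mostly water, so the chamber gets very humid, and fish gelatin, especially from cold water species, softens and flows readily at room temperature. Since the mat was never rinsed, the damage happened in the chamber. Shortening the exposure just leaves too few crosslinks, so you need to keep water out of the fibers.

I'd try a sacrificial backing of polyvinylpyrrolidone (PVP) fibers. Spin about 175 µm from 10% w/v PVP (1.3 MDa) in ethanol, then your gelatin on top. Dry over desiccant and crosslink the stack over 25% glutaraldehyde for 90 to 120 minutes in a fume hood. The PVP collapses into a film, apparently taking up moisture and sparing the gelatin. Clamp the brittle stack in a ring, dissolve the PVP in water, quench in 2 M glycine for four hours, and wash. Protection may be incomplete for your gelatin, so run an unbacked piece alongside.

If it still fuses, switch to EDC/NHS in ethanol. Dry an unbacked mat overnight over desiccant, then immerse it for 24 hours at room temperature in fresh 50 mM EDC and 20 mM NHS in 95% ethanol. Test a scrap in the solvent first, and move toward absolute ethanol if it swells or turns clear. Keep the dish sealed and rinse in ethanol before going into PBS. At 8 µm, the mat is best clamped in a ring to limit shrinkage, and spinning onto nonstick foil makes that transfer easier.

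Retained spinning solvent could be adding to the fusion, particularly acetic acid, and the overnight drying helps with that. Condensation is the other possibility, so keep any vapor chamber at an even temperature. For a quick check, hold one piece as spun and one thoroughly dried over plain water for two hours. If both turn to film, humidity alone is enough. If the dried piece survives, blame residual solvent.

You can also preheat an unbacked mat under vacuum at about 140 °C for 24 to 48 hours. This adds crosslinks without water, helping the fibers hold their shape in the vapor. Then try exposures of one, two and four hours, and quench in 0.1 M glycine. If fusion persists, porcine gelatin is more forgiving.

Judge each treatment after a day in PBS at 37 °C. Dehydrate through graded ethanol and use HMDS or critical point drying for SEM, because air drying from water can collapse a good mat into that same film.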